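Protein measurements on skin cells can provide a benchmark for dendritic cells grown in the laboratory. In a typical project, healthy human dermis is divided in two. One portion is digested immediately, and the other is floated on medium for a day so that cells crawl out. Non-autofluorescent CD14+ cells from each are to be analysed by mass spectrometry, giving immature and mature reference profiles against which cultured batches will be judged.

Build both references from sorted CD14+CD1c+ cells. The digest also contains CD14+CD1c− macrophages, which stay behind when the CD1c+ dendritic cells crawl out. Selection on CD14 alone therefore puts macrophage proteins mainly into the immature reference, and their absence from the mature one looks like regulation. If macrophages supply half the digest sample's protein, an unchanged dendritic-specific protein appears to double.

Evidence for this division is limited, and laboratories disagree. Check it by digesting the floated tissue, where CD14+CD1c− cells should persist while remaining scarce in the medium.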